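A hasty reader sees high phosphatase activity in mouse kidney and concludes that an introduced phosphatase reporter is expressed there. After all, heat and an inhibitor were used to silence the native enzymes. Yet an unidentified kidney enzyme can survive both. Any background assumed to be abolished can end up counted as signal.

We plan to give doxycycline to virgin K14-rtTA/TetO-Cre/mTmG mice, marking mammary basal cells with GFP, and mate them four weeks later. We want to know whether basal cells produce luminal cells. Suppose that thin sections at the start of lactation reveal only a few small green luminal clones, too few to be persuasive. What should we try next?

This plan also trusts an unmeasured zero, so whatever persists will be credited to the experiment. The logic matches, though the mechanisms differ.

| Role | Kidney | Mammary gland |
|---|---|---|
| Presumed silent | Native enzymes | Cre without doxycycline |
| Unwanted signal | Surviving activity | Newly marked luminal cells |
| False conclusion | Reporter expression | Basal ancestry |

This driver can label luminal cells during pregnancy without doxycycline, even when virgin labeling is strictly basal. The clones are probably leak, and finding more would not establish their origin.

Next, collect never-induced mice carrying all three transgenes, at the same lactation stage and parity. Count luminal clones per amount of epithelium and subtract their mean from the induced mean, using mice as replicates. Only an excess makes basal origin worth pursuing.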